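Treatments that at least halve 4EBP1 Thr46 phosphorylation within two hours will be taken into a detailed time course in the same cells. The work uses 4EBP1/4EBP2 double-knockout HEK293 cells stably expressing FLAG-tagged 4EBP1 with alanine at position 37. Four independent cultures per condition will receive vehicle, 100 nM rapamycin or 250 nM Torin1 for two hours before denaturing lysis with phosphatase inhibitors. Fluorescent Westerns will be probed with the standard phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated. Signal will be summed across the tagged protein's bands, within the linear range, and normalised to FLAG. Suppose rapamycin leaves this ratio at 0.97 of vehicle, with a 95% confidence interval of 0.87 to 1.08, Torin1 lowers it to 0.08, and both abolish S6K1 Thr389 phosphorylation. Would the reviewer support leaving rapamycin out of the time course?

An antibody that binds when either Thr37 or Thr46 is phosphorylated could ordinarily hide the loss of one phosphate behind the other. Here, alanine at position 37 leaves Thr46 as the only available site of the pair, and the knockout removes endogenous 4EBP1 and 4EBP2. The fall to 0.08 with Torin1 shows that nearly all the signal depends on mTOR activity, leaving little room for binding to unphosphorylated protein or an unrelated band.

The construct could behave differently from native 4EBP1. Motifs near both ends of the protein help recruit it to mTORC1, so a FLAG tag might affect that interaction, and the substitution or expression level might alter phosphorylation at neighbouring sites. However, this protein is evidently phosphorylated and can be dephosphorylated within the two hours. The time course will also use the same construct in the same cells, so any such peculiarity would limit generalisation without misdirecting this choice.

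Inactive rapamycin is excluded by the loss of S6K1 Thr389 phosphorylation. The contrast between the substrates makes biochemical sense, because rapamycin with FKBP12 only partly obstructs access to the kinase site, which affects S6K1 far more than the early 4EBP1 sites, whereas Torin1 competes with ATP. Summing the bands prevents a mobility shift from masquerading as a change in amount, while linear detection and FLAG normalisation deal with saturation and differences in protein abundance.

Could phosphorylation have halved earlier and recovered by two hours? A single endpoint cannot strictly exclude that, but it would require a deep fall and a complete rebound while the drug remained present and S6K1 remained suppressed. Nothing here suggests such behaviour at a site expected to resist rapamycin. The confidence interval allows a reduction of about 13% at most, far short of the required 50%, so more replicates would be very unlikely to change the outcome.

Leaving rapamycin out is well supported for Thr46 in these cells, and the time course should go ahead with Torin1 against vehicle.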